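Traces of Myh11, a smooth muscle transcript, can appear in every cell isolated from the lining of a mouse aorta. Nobody knows why. Discard each positive cell as a contaminant and you lose your whole population, so you must ask how much it carries. Real cells needn't match their textbook description.

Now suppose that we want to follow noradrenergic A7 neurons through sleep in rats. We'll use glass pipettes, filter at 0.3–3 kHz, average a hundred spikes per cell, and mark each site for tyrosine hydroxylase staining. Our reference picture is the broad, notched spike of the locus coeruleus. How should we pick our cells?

Again we have a portrait that could harden into an entry requirement, shutting out real members who look different. Demanding a notch is like demanding zero Myh11: you could lose most of the cells you want, and describe sleep in an unrepresentative few.

But adjusting a width threshold won't rescue you, because durations overlap. Ordinary spikes stretch all their phases together, whereas the noradrenergic type has a disproportionately late trough. So measure from onset to the zero crossing after the main peak, D2, and from onset to the trough, D3. Take D3/D2 above about 1.7 as a candidate, shifting that tentative cutoff to the gap in your data while blind to sleep firing. Then check that the site lies among stained neurons.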